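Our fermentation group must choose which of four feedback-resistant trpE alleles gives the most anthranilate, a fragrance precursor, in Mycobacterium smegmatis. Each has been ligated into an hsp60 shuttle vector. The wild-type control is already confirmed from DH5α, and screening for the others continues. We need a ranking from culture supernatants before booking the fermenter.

A ranking requires intact alleles, so consider how clones arise:

Correct colonies = cells receiving a correct plasmid × fraction able to grow with it.

The control suggests that the first factor is adequate. However, hsp60 is active in DH5α, and unregulated TrpE may push the second toward zero, even on LB and without its partner subunit. More screening then finds empty or damaged plasmids, and an inactivated construct would rank falsely low.

It follows that E. coli must leave the route. Desalt directional ligations into water and electroporate M. smegmatis directly (0.2 cm, 2.5 kV, 25 µF, 1,000 Ω). Plate all recovered cells on 25 µg/mL kanamycin for three to five days. Find positives by junction PCR, then digest and sequence amplicons spanning promoter and insert. Confirm reduced fluoro-anthranilate susceptibility in tryptophan-free medium. Only then rank anthranilate per unit biomass in replicate cultures.

Toxicity remains an inference from sparse evidence, extended here to another host. Splitting a ligation between both hosts lets you check whether recovery differs.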